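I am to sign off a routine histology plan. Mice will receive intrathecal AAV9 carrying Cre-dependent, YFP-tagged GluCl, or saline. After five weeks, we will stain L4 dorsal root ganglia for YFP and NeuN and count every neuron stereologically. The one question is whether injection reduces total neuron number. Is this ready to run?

The plan includes sorting cells by a label that may be scarce. When labelled cells barely exceed background, some get filed as unlabelled. That is a real risk with this construct, probably because a channel fusion accumulates poorly. If I wanted the transduced fraction, I would count by in situ hybridisation for the tag's mRNA, with a negative-probe threshold and injected Cre-negative mice for leak.

But I want the total. A neuron whose YFP goes unseen still enters the count through NeuN, and moving it between the positive and negative columns leaves their sum unchanged. I will approve the plan as written, stain as usual, and compare neurons per ganglion between the groups.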